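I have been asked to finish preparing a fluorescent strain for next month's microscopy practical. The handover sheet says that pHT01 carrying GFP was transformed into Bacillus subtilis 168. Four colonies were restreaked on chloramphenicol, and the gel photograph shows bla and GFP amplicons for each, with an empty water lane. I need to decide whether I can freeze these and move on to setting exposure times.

The host is plain 168, which has no cloning vector left in its chromosome. That settles how I read this gel.

I would hesitate if the sheet said WB800 or WB800N. Both inherited an integrated pBR322 derivative containing bla, the ColE1 origin, some of tetA and cat, which neo interrupts in WB800N. In those backgrounds, a bla band comes free with the strain, and a shuttle vector can recombine into the matching DNA to give resistance without replicating independently. I would then change hosts or look for free plasmid in a miniprep and digest.

Here, neither amplicon has a chromosomal source, and that recombination target is missing. The colonies have been restreaked and the water control is blank, so I can take resistance plus the two bands as ordinary confirmation. I see no reason to add an integration investigation.

I will grow two clones with chloramphenicol and make glycerol stocks. Then I will induce with IPTG and set the exposures, using untransformed 168 to judge autofluorescence.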